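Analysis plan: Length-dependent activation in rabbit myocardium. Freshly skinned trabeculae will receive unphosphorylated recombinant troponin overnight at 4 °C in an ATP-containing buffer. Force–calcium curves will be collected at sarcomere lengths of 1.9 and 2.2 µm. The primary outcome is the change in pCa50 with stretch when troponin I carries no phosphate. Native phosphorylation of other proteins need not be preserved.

Apply lambda phosphatase after exchange, immediately before recording, because retained kinases probably phosphorylate incoming troponin overnight and would undo earlier treatment. Wash out ATP and EGTA, incubate with 3,000 units/mL in rigor buffer containing 1 mM MnCl₂ for one hour at room temperature, then wash three times for ten minutes in relaxing solution. We will classify preparations as unphosphorylated only when Phos-tag blots show troponin I below 0.1 mol Pi/mol. Because this approach rests on limited rat evidence, we will also blot untreated, exchanged rabbit trabeculae.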